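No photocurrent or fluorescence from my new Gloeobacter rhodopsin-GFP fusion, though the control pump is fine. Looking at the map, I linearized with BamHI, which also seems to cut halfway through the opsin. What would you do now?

I'd remake the template with a different enzyme. Assuming you transcribed cRNA from it, a BamHI cut inside the opsin gives a transcript that ends halfway through, with no complete pump and no downstream GFP. That explains both results, and the plasmid itself is probably fine.

Confirm the site by running the old digest or cRNA on a gel, looking for an extra DNA fragment if BamHI cuts twice, or a short transcript. Then search the whole plasmid sequence for a single cutter beyond GFP, the 3′ UTR and any poly(A) tract, preferably leaving a blunt end or 5′ overhang. Digest about 5 µg to completion, purify it, and transcribe 1 µg. If no site suits, PCR from upstream of the promoter through the 3′ UTR with a proofreading polymerase, and add a poly(A) tail if needed.

Check that the new RNA is full length before using it. For oocytes, inject 25 to 50 ng, allow three to four days with 1 to 10 µM all-trans retinal, and test with green light alongside your control pump. If you then get fluorescence without current, look at retinal supply and surface trafficking. If both are still missing, sequence the start and the fusion junction.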